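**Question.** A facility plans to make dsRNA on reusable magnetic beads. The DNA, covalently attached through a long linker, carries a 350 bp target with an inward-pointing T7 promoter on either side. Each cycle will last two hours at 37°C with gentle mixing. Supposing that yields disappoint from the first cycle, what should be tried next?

**Model answer.** Template washing off is the natural worry, but covalent attachment makes that unlikely.

More telling is that each template serves enzymes moving in contrary directions. These probably interfere when they meet, and anchoring their track does nothing obvious to separate them. Sense and antisense polymerases share every target here, so the facility could blame the beads for a fault in the DNA layout.

In solution, inward-facing T7 promoters give about three- to sevenfold less than outward-facing promoters with individual target copies. On beads, that remains a suspicion to test. Attach a template with two direct repeats, transcribed outward from promoters about 225 bp apart, and three terminators beyond each. Compare the layouts at equal molar loading, both tethered and free. Remove the beads before adding DNase and RNase T1; in solution, terminators with this trimming give fewer apparent multimers than run-off ends. If layout is limiting, the new beads should deliver severalfold more purified duplex.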